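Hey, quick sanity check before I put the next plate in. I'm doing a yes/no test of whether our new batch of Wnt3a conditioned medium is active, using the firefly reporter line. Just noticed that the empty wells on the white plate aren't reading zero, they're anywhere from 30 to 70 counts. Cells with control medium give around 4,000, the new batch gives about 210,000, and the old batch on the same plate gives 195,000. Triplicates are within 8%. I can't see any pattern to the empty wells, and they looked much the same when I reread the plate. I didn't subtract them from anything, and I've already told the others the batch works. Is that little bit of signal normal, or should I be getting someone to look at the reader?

That's normal, and there's no need to have the reader looked at. A few tens of counts with no pattern is ordinary background from the detector and the white plate.

Your new batch gives about 52-fold induction against 49-fold for the old one, and subtracting 50 counts would change those figures by only about 1%. You were right to tell the others it works, so go ahead with the next plate.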